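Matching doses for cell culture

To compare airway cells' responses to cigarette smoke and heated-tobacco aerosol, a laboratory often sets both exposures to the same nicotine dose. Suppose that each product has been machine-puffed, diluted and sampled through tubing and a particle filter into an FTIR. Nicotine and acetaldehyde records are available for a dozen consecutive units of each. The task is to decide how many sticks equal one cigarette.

The answer is cigarette yield divided by stick yield, and the stick yield should come from the first sticks through a clean path. Heated-tobacco deposits can retain increasing amounts of nicotine, making it appear lower and later even when cigarettes read evenly. Averaging a late plateau would then prescribe too many sticks and overdose the cultures.

1. Begin every run with short, clean tubing and an unused filter. Repeat any record that began otherwise.

2. Dilute enough to keep the filter flowing freely, and watch the sample flow. Avoid pushing nicotine near its quantification limit, around 1 ppm, where the tail disappears.

3. Treat a series of at least ten sticks as a pilot. Plot each stick's yield and its lag, meaning nicotine peak time minus acetaldehyde peak time.

4. Accept sticks in order from the first, ending before lag rises or yield declines. Plan on three or four, then clean. A sensible but untested limit is a lag increase of more than one measurement interval, or a yield loss of more than twice the standard deviation of replicate first sticks.

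5. Obtain yields from Y = Q × ∫(C − background) dt, including the tail. Express total diluted flow Q and diluted mass concentration C at the same temperature and pressure. Peak concentration gives only an upper limit.

6. Average accepted sticks within each of several short runs. Record the mean, between-run spread and cutoff, and use that mean in the dose ratio.

Before exposing cells, verify that cleaning recovers the initial signal and timing, and puff air alone to detect carryover. Check against pad collection with chromatography, since fresh filters can also remove droplet-borne nicotine.

Support for the drift is qualitative and narrow, so let your own pilot decide. If timing and recovery stay stable, all sticks may be used. Direct pad collection needs no such restriction.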